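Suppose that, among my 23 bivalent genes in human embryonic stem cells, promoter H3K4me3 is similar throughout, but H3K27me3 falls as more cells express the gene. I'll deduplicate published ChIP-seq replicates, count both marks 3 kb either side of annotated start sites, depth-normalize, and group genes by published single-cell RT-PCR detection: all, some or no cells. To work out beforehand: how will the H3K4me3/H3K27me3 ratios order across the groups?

The H3K4me3/H3K27me3 ratio will be highest for genes detected in all cells, intermediate for those detected in some, and lowest for those detected in none.

The numerator is roughly constant, while the denominator falls as the fraction of expressing cells rises. A group with half as much H3K27me3 will therefore have about twice the ratio. The ordering reflects differences in the repressive mark, and H3K4me3 alone would barely separate the groups.

The two antibodies will differ in efficiency, and depth normalization does not correct for that. It applies approximately the same scaling factor to every gene, though, so the order is preserved. It only means that a ratio of one should not be read as equal amounts of the two marks. Using the same 6 kb window for both marks and all genes also cancels window length.

With 23 genes split three ways, individual values may overlap between neighbouring groups. I will plot each gene's log2 ratio with the group medians, expecting a stepwise decline from all to some to none.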